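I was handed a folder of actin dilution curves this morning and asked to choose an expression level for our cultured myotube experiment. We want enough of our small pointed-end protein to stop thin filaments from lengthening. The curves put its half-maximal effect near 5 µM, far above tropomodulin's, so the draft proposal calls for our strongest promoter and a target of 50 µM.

If I approve that target, I might overshoot a hundredfold. These curves describe shrinking ends, and we want to stop growing ones, which can take far less protein.

So I need an elongation series first, starting at single-digit nanomolar and climbing past the midpoint, with tropomodulin beside it. I'll feed barbed-end-capped seeds 2 µM pyrene-labeled actin and fit initial rates, relative to buffer alone, against dose. That midpoint will guide our starting expression range. The precedent is just one family of purified proteins, so I'll still check filament lengths in cells.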